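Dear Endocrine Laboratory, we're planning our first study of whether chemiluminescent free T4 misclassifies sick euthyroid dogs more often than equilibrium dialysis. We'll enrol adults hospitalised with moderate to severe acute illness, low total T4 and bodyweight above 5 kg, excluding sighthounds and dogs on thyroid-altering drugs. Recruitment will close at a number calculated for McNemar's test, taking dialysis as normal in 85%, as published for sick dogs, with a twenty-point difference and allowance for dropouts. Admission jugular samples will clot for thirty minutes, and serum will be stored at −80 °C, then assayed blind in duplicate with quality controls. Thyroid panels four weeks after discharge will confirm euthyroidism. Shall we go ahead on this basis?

Both assays could pass every quality control and still leave this comparison misleading or inconclusive. One possibility is that free T4 changes before measurement, since fatty acids released in warm serum can displace hormone from binding proteins. Brief clotting and storage at −80 °C limit this, while admission sampling and the drug exclusions make heparin interference unlikely. Altered protein binding caused by illness is part of what the study aims to test.

Truly hypothyroid dogs could also be counted as misclassified, but the convalescent panel addresses that. Dogs that die cannot be confirmed euthyroid, so the findings will apply to survivors, although the paired comparison remains valid among them.

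The sample size assumption is harder to defend. The 85% figure describes sick dogs generally, whereas this study admits only those with low total T4 and at least moderate illness. Free and total T4 tend to fall together as illness worsens, so these criteria remove many of the dogs most likely to have normal dialysis results. Findings in dogs with low total T4 are mixed, however, with dialysis normal in fewer than half in some laboratories and nearly all in others.

That matters because McNemar's test depends on discordant pairs, and rates nearer 50% leave more room for disagreement in both directions. As a rough illustration, treating the assays as independent, 85% versus 65% needs about 75 evaluable dogs for 80% power at the 5% level, while 60% versus 40% needs about 100. Correlation between the assays would lower both numbers, but the gap itself could also narrow if both often read low. A dropout allowance covers none of this, and with serum banked for later assay, the shortfall might emerge only after recruitment closes.

The borrowed 85% is probably too high, creating a moderate risk of missing a real difference. Go ahead with one change: replace the fixed recruitment target with a prespecified re-estimation, using overall discordance in roughly the first forty eligible dogs to set the final number.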